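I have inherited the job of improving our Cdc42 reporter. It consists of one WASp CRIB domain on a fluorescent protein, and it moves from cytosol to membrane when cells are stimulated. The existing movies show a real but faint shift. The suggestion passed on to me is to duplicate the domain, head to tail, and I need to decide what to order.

My first concern is the baseline. Adjacent WASp CRIBs can coat the plasma membrane before stimulation, probably leaving less reporter free to move, and a weak promoter won't rescue that. I'll order a fluorescent protein flanked by two CRIBs, plus one CRIB on dimericTomato. Both partly avoid the rim and relocate better than a lone domain. Evidence for the rim rests on one construct, so I'll compare resting cells with free fluorescent protein myself. After dropping strongly rimmed designs, I'll stimulate and rank the rest by background-corrected cytosolic loss, 100 × (1 − after/before).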